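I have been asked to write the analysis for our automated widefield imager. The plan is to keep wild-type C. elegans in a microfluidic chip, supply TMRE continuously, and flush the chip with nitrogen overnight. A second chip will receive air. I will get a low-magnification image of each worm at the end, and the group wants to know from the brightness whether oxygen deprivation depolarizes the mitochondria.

My script could easily average each worm, but what would be in that average? On plates, severe hypoxia gives even wild-type worms TMRE-stained puncta, and in muscle nearly all overlap mitochondrial protein aggregates. I need to see whether our chip does the same, and low magnification could blur them into everything else.

A spot-removal filter is tempting. However, nobody knows whether these spots simply bind dye or are still polarized. Keeping them could hide depolarization, while filtering could manufacture it.

So I will request confocal stacks from both chips, count puncta per field blind, and report those counts separately. If they are rare in both, plain averages will do. Otherwise I will compare the chips with and without puncta in those stacks, holding detection settings fixed. If the answers agree, I will show both.

If they conflict, I need FCCP on hypoxic worms, with proof that ordinary mitochondria go dim. I will try exclusion only if the puncta survive that. If they fade, they may be real signal, and I will hand over both results with the question marked unresolved.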